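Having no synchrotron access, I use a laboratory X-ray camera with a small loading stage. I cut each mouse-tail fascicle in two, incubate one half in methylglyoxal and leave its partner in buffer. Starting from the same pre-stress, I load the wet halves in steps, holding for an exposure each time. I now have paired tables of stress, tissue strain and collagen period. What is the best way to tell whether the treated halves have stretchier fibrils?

Compare the starting period, D₀, within each pair, and work in absolute D if treatment has shifted it. Pairing controls for differences between fascicles, but it cannot remove a change caused by incubation. Methylglyoxal can take 1–2 nm off D₀, against a native extension to yield of just over 2 nm. Normalising each half to itself would count recovery of that shortening as extra stretchiness. Those sizes come from limited, high-dose rat evidence, so judge your shift against your own control extension. If it is negligible, use strain.

Otherwise, plot stress against D for both halves and compare D at a consistently defined yield point, as closely as your steps allow. Use two Gaussians wherever a peak splits. Form the treated-minus-control differences in Δextension = ΔD_yield − ΔD₀, with paired confidence intervals, and account for batch. A claim of reaching a longer period must rest on ΔD_yield.

For stiffness, find the maximum slope of smoothed fibril stress versus D in MPa/nm, keeping hold times matched. List percentage strain after these results.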